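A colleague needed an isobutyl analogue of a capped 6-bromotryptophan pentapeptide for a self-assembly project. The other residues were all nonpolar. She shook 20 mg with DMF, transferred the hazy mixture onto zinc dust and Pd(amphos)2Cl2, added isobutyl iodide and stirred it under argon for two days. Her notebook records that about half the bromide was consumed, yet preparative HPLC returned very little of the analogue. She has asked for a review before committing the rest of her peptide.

Most people would first raise the temperature or add more zinc and iodide. Neither is dependable here, because the haze suggests that the peptide never fully dissolved. Poor solubility in DMF goes with both sluggish coupling and debromination. Her conversion figure counts debromination too, so she should search the old trace for a species 78 Da below the bromine-79 starting material.

The change that matters most is the solvent. She should try 3:2 DMF/DMSO and check dissolution at her working concentration. Neat DMSO also supports the reaction, but it tends to give less product than a blend that is mostly DMF. A 3:1 blend may succeed despite a little undissolved peptide. Support for these ratios is slim, so small trials of both should come before she commits the batch.

To prepare the zinc, she should stir it for about four minutes in 2% aqueous HCl and wash it rapidly with water, ethanol, acetone and dry ether. It needs one hour under vacuum at 100 °C, storage under argon and another 30 minutes of drying just before use.

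Meanwhile, she should dissolve the peptide in the anhydrous blend and degas it with argon for 30 minutes. A vial under argon receives 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2, followed by solvent, four equivalents of iodide and lastly the peptide solution. After a five-minute purge, it is sealed and stirred vigorously at 40 °C for 24–48 hours. She can then cool it, centrifuge it and purify by reversed-phase HPLC.

This time her notebook should give separate crude LC-MS areas at 220 nm for product, bromide and debrominated peptide. A good outcome is 80–90% product with debromination below 10%. Anything much worse calls for another look at dissolution and moisture before more reagent. She should also take an NMR spectrum before quoting a yield, because co-eluting impurities can escape LC-MS.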